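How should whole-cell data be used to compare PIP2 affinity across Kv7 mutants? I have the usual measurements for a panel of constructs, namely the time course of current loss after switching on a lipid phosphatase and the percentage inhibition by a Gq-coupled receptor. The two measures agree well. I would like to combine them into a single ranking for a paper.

Those data establish sensitivity to depletion, but leave affinity open. Slower PIP2 exchange could blunt both responses in a mutant that actually requires more lipid, so agreement does not validate the order. Get the direction from resting current and its rescue.

1. Express every construct with and without PIP5K to increase PIP2. Match channel DNA and subunit composition, since homomers and heteromers differ even without mutations.
2. Obtain unnormalized current densities at a saturating voltage.
3. Rank by F, the mean density with kinase divided by the mean without. Higher F points to lower apparent affinity. Keep ties wherever bootstrapping cannot resolve a difference.
4. Verify normal surface expression and rescue to the wild-type level. List incomplete rescues separately, as conduction, coupling or trafficking could be faulty.
5. Tabulate decay and recovery half-times on their own. High F with both slowed suggests a greater PIP2 requirement plus altered kinetics.

Support for that last pattern is narrow, and mutants at direct lipid contacts may behave conventionally. Confirm key pairs using diC8-PIP2 on inside-out patches.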